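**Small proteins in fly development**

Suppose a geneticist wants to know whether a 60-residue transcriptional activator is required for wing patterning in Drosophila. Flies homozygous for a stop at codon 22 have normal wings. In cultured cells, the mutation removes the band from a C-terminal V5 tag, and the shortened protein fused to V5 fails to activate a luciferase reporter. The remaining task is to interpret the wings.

Neither observation in cells establishes that the flies lack the activator's function. Their 21-residue product ends before the tag and is invisible on the blot. Attaching V5 creates a substantially longer molecule, which may be inactive even when the free peptide works. Changing tags leaves the same doubt.

The informative comparison is between the untagged nonsense allele and an allele encoding no product, such as one with every in-frame start removed. Both are assayed alongside wild type and empty vector, with transcripts kept nearly identical. Normalized reporter signals then give:

Retained activity = (null − mutant)/(null − wild type).

A result close to zero supports loss of activation, whereas a result close to or above one indicates retention. Evidence that tags conceal such activity is sparse, so each gene needs this direct check.

Wings must then be scored in true null flies. A defect confined to the null calls for a rescue test with the untagged fragment. Normal wings in the null show that the protein is dispensable for patterning under those rearing conditions.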